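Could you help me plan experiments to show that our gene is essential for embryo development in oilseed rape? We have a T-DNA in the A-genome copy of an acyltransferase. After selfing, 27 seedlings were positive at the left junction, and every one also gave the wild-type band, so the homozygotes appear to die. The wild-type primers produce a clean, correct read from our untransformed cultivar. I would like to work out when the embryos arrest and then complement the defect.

The natural first move is to open siliques and count aborted seeds, but your homozygotes may be alive among those seedlings. With both A copies interrupted, your primers could amplify a C-genome fragment of equal length. Your cultivar would conceal this because its intact A copy outcompetes that template.

Start by sequencing the wild-type band from the 27 carriers. Compare the reads with the A and C sequences, any close paralogs, and the genomic stretch of your junction product.

Plants consistently showing C-specific bases are probably homozygous, which would undo the lethality argument. Make primers with additional 3' mismatches to C, and confirm that only those plants lose the band. For independent support, run the junction PCR on about 16 unselected selfed offspring. A homozygote gives no negatives, while a normal hemizygote gives at least one 99% of the time.

If every read is A, suspect the insertion before crediting the gene. Try amplifying the right junction. Failure would fit a deletion or rearrangement without proving one. Obtain an independent insertion before investing in embryology or complementation.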